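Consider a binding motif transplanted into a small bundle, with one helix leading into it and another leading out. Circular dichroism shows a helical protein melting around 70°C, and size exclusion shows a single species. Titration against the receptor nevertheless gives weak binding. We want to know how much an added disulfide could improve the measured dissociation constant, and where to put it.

Start with what the titration counts. Let P be all unbound bundle, and let f be the fraction shaped correctly for binding receptor R. Then intrinsic KD = f[P][R]/[PR]. The experiment reports [P][R]/[PR], so apparent KD = intrinsic KD / f.

If a crosslink changes only f, its affinity gain is f(new)/f(parent), which cannot exceed 1/f(parent). Equating f with the folded fraction would put it near one and predict no gain. But folded molecules can have shifted or splayed helices, and neither circular dichroism nor size exclusion measures f. If f were 0.02, raising it to 0.6 would tighten binding thirtyfold with little change in helicity.

Next, ask what controls f. Helices are stiff, so their positions at one end constrain what they carry at the other. A disulfide far from the motif could therefore raise f more than one beside it. This mechanism is inferred from sparse evidence, which justifies testing distant sites without predicting that they usually win. The procedure follows.

1. Estimate attainable affinity by mutating, in the natural protein, the contacts your graft omits. Expect less gain if the parent already matches it.
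2. Search the entire bundle for interhelical pairs with Cβ separations of about 3.5–4.5 Å and modeled χ3 near ±90°. Spare receptor contacts and residues shaping the motif.
3. Make separate variants joining the far scaffold ends of the motif-bearing helices, bridging near the graft junctions, and tying the motif to the remaining helix. This spread matters most.
4. Since any crosslink may change f, titrate all of them alongside the parent. Scout from 5 nM to 50 µM, then run a twofold series around each estimated KD, allowing for slower dissociation.
5. Exclude disulfide-linked dimers and rank by affinity and off-rate. Treat a gain above tenfold as plausible, compare it with your target and, ideally, solve the complex structure.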